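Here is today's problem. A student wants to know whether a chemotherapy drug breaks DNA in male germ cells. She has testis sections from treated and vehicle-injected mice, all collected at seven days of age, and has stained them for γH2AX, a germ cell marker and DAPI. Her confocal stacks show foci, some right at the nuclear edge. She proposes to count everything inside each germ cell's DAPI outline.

Should those edge foci worry us? Think about when they would. In spermatids, the developing acrosome is pressed against the nucleus, and anti-γH2AX may cross-react with it. The evidence is thin, and labs disagree on whether round spermatids show such signal at all. Anyone scoring spermatids should therefore check their own sections with an acrosome marker and mask only where the signals overlap, remembering that elongating spermatids also have real γH2AX. A blank no-primary slide cannot settle the matter, because leaving out the antibody removes its unwanted binding too. Bright sex bodies tell you only that it finds its intended target.

Now look at the age of her mice. At seven days, the germ cells are spermatogonia. The first spermatids will not appear until around three weeks of age, so there are no acrosomes in these sections. Her plan is right, and she needs no extra stain or mask.

Let's walk through it. First, she codes the slides and confirms that both groups were imaged with the same settings, using single-stain controls to exclude bleed-through. Second, she picks out germ cells by their marker and outlines each whole nucleus in DAPI. Third, she sets a threshold. Twice the nucleoplasmic background across two planes is a reasonable start, which she calibrates on untreated and irradiated tissue of the same age. Fourth, she goes through the individual planes and counts every qualifying focus inside the outline, including those at the edge. Fifth, she calculates a value for each mouse and compares the groups, with the animal as the replicate.

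Finally, if she finds a difference, she confirms it with an independent γH2AX antibody and a direct break assay such as TUNEL, because γH2AX reports breaks only indirectly.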